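Dear student,

Anyone studying fly behaviour would assume that plain agar makes a neutral arena. Yet larvae remain in *Erwinia*-tainted yeast on it, and leave when the agar contains nutrients. The bacteria, though alive, probably need those nutrients to produce their warning cues.

Muscle physiologists meet something comparable. A stretched muscle in glucose and amino acid buffer activates growth signals, but a detectable rise in protein synthesis takes complete medium, possibly for its extra nutrients. Neither system's signs of life guarantee enough supplies to manufacture anything.

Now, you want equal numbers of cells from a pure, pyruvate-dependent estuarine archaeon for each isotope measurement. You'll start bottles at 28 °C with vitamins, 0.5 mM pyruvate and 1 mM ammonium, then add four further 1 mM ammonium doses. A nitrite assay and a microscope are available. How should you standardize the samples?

You too are relying on one visible provision to sustain the whole job. Nitrite could be your equivalent of the muscle's signal, continuing after production stops, so samples matched by it might hold fewer cells than you believe.

General enrichment is unnecessary as a first test, because a relative identifies a suspect. In *Nitrososphaera viennensis*, peroxide scavenging eats up pyruvate, and depletion probably explains why division can end before oxidation does. Borrow its minimum working ratio of one pyruvate to two ammonium, counting every dose, which gives 2.5 mM. Compare that with your original bottles to see whether your isolate benefits, and portion the samples by direct counts.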